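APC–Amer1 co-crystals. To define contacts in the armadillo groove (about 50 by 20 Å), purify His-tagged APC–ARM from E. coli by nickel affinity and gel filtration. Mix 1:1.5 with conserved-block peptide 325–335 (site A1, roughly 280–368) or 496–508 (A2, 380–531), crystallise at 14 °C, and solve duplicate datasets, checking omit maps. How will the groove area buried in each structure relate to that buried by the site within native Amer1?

Cutting regions of roughly 90 and 150 residues down to 11 and 13 could discard contacts, so it is worth checking how much chain the groove can hold. At roughly 3.3 Å per extended residue, your peptides span about 35 to 45 Å, which is most of its 50 Å length. Amer1 is largely disordered, and such proteins typically bind armadillo grooves through short conserved motifs. To change the answer, the flanks would have to supply a substantial second segment inside the groove, where little length remains. They might touch APC elsewhere and alter affinity, but that would not add buried groove area.

Among the materials, the His tag or a crystal neighbour could occupy part of the groove, while free peptide ends introduce charges absent from the native chain. These would need to displace several residues to matter, and fraying of one or two is more likely. Your omit maps should show any larger displacement. Gel filtration removes imidazole and free nickel, a buffered peptide stock takes care of residual acid, and 14 °C is mild. The 1.5-fold excess should give good occupancy at crystallisation concentrations if binding is low micromolar or tighter.

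I would expect each structure to bury about the same groove area as its site does within native Amer1, perhaps slightly less at the peptide ends. Calculate it from the ordered peptide residues, excluding symmetry mates, and report it as the groove footprint of A1 or A2, since the whole Amer1–APC interface may be larger.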